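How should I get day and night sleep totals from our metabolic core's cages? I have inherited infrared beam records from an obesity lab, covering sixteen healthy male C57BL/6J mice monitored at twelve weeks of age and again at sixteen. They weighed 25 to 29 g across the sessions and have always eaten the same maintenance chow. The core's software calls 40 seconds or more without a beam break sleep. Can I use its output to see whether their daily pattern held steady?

Yes, the software's rule is reasonable for these animals. In healthy lean mice it agrees with EEG about 90% of the time.

The thing to check in files from an obesity lab is whether any mice were obese or had recently changed diet. Obese mice sleep more by EEG, yet that excess can vanish when beam counts are converted to sleep, and moving the cutoff between 20 and 50 seconds does not rescue it. A diet switch can also alter sleep without altering movement to match. In those cases you would report locomotor activity and measure sleep by EEG/EMG. Your mice stayed at normal weights on one chow, so neither concern applies.

Keep the 40-second setting and add up the qualifying intervals for each mouse, separately for lights-on and lights-off. Subtract each animal's daily average at twelve weeks from its average at sixteen, and report the mean paired change and confidence interval for each phase. In your methods, describe the measure as sleep estimated from inactivity.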